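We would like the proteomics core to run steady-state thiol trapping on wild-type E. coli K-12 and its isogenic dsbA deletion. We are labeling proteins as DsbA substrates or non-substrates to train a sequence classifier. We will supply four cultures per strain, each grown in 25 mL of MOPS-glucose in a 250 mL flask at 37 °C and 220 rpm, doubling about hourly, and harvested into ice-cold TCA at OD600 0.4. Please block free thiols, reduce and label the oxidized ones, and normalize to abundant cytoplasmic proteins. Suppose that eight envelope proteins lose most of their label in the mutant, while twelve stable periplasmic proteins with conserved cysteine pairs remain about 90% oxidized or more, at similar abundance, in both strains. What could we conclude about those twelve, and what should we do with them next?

My first inclination is to call the twelve non-substrates, since they keep their disulfides without DsbA. But this assay measures how much oxidized protein accumulates, whereas DsbA changes how quickly it forms, so I need to see whether a true substrate could give the same result.

Could the trapping have failed? TCA quenches exchange, and the eight responders show that the assay detects lost oxidation, which argues against a general artifact. Could reduced molecules be degraded, leaving only oxidized survivors? That should lower abundance in the mutant unless synthesis compensated, and abundance is similar.

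Could slower oxidation simply catch up? The medium supplies no cystine, but these flasks are well aerated, and oxygen with trace metals, or another periplasmic oxidant, could still form disulfides. For a stable protein, oxidation competes mainly with dilution by growth. The oxidized fraction is then k/(k + μ), where k is the oxidation rate constant and μ is the growth rate. Reaching 90% requires k/μ = 0.9/0.1 = 9, so with hourly doubling, an oxidation half-time of 60/9, or about 7 minutes, is enough.

A protein that DsbA normally oxidizes within seconds could therefore be slowed enormously and still look almost unchanged. Nothing stated excludes this, and four replicates cannot resolve it. Calling these proteins negatives risks teaching the classifier to recognize stability or ease of background oxidation.

I would conclude only that the twelve do not need DsbA to become mostly oxidized under these conditions. I would leave them unlabeled and measure oxidation of newly made protein in both strains. That means a roughly 30-second pulse of radiolabeled methionine, chase samples taken into TCA from zero to 30 minutes, AMS alkylation, and immunoprecipitation followed by nonreducing gels, with a known substrate such as OmpA as the control. Those markedly slowed in the mutant become substrates, and only those oxidized at a measurably similar rate become DsbA-independent negatives.

Given their location and conserved cysteine pairs, I expect at least several to prove to be substrates. I am only moderately sure of that, but very sure that the steady-state result cannot justify negative labels.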